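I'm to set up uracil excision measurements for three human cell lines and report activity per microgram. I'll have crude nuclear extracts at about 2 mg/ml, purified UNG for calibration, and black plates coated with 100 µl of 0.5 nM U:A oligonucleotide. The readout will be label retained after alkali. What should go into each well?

My calibrator is one protein, whereas my samples are thousands. When a target comes in a crowd, the crowd can impede its detection, and the calibration gives no warning. I remember that USER II cuts free sequencing adapter readily but struggles in a finished ligation, probably inhibited by an unidentified carryover.

What would get in the way here? Each well holds at most 50 fmol of substrate, and nuclei are full of proteins that stick to DNA. That is probably why extract alone excises so poorly on these plates, and does worse above about half a microgram. Loading more to chase a signal would only make active lines look dead.

So competitor goes in from day one: herring sperm DNA, 1 µg/ml, with 100 mM NaCl, in extracts and standards alike. I'll run 0.5, 1, 2 and 4 µg, expecting proportional activity. If activity per microgram sags, I'll add excess purified glycosylase to extract-treated wells before alkali. Less cleavage than in extract-free wells would send me back to titrate the competitor.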